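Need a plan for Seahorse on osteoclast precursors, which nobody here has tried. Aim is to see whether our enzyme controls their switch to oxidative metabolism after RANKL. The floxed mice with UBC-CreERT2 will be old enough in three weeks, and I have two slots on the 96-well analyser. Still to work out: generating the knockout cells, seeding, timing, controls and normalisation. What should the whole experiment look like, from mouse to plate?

I'd delete the gene in culture, differentiate directly in the Seahorse plate, and use the first slot for optimisation and the second for the comparison. Spend the next three weeks practising on spare marrow to establish seeding density and TRAP staining in those small wells.

Use mice that have never received tamoxifen. Culture marrow overnight in alpha-MEM with 10% serum and 30 ng/ml M-CSF, then expand the non-adherent cells on Petri dishes for four days. Give half 0.3 to 1 µM 4-hydroxytamoxifen for the last three days, starting at the low end, and half vehicle. Treat Cre-negative floxed littermates identically, adding Cre-only cells if available to check Cre toxicity. Wash out for 24 to 48 hours and confirm protein loss. If deletion is poor, adjust dose and duration or try TAT-Cre. Keep tamoxifen in vivo as a last resort, because precursors may carry over effects of deletion in other tissues, so a difference would not show that the enzyme acts within them.

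Seed overnight, leaving the corners as blanks and resting the plate for an hour at room temperature for even settling. Compare M-CSF alone with M-CSF plus 50 ng/ml RANKL at 48 hours, before extensive fusion. In slot one, test 10,000, 20,000 and 30,000 cells per well against 0.5 to 3 µM FCCP, with and without RANKL. In slot two, three sex-matched mice per genotype, with or without 4-hydroxytamoxifen and RANKL, fill 72 wells in triplicate.

Hydrate the cartridge overnight. Change to XF DMEM at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and incubate for 45 to 60 minutes at 37°C without CO2. Inject 1.5 µM oligomycin, your chosen FCCP dose, then 0.5 µM each of rotenone and antimycin A.

Normalise to Hoechst-stained nuclei, since RANKL changes cell size and protein content. With mice as replicates, test whether deletion blunts the RANKL-induced rise in basal, ATP-linked and maximal respiration, and examine acidification alongside. Keep sister plates for Nfatc1 expression and day-five TRAP, because reduced respiration could simply reflect failed differentiation.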